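Detergent lysis can leave a hydrogenase purifiable but nearly inactive

When extracting a recombinant multisubunit [FeFe]-hydrogenase, a detergent cocktail looks safer than sonication, with its risk of aeration and heating. Yet Caldanaerobacter subterraneus HydABCD made in E. coli has over 40 times more hydrogen-oxidising dye activity after sonication in buffer containing dithiothreitol (DTT) and flavin mononucleotide (FMN) than after B-PER lysis. The B-PER preparation also loses most or all of its hydrogen evolution activity, although protein still comes off the nickel column. If your detergent-extracted enzyme purifies but barely works, suspect lysis before redesigning constructs or blaming maturation.

The cause is unknown. Detergent damage is one possibility, and another is oxidation or cofactor loss during the hour of room-temperature lysis without added DTT or FMN.

For this enzyme, use the whole sonication protocol, including its buffer. Resuspend cells from 5 L of anaerobic culture in 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Add lysozyme and DNase I. Sonicate at 20% amplitude, 5 seconds on and 5 seconds off, for 20 minutes of pulses over 40 minutes.

Saturate buffers with nitrogen, and flush pellets, suspensions and extracts with argon. This yields active HydABCD without dithionite, which leaves open whether adding it would preserve more activity. The single-subunit hydrogenases Chlamydomonas HydA1 and Clostridium CpI reportedly lose activity faster without fresh dithionite, even under strictly anaerobic handling. For them, 3 mM dithionite plus 1 mM DTT is workable on Strep-Tactin resin. For a new enzyme, check that any nickel resin you use tolerates dithionite, then compare buffers with and without fresh dithionite.

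Detergent lysis does not inactivate every hydrogenase. HydA1 and CpI stay highly active after BugBuster lysis with strictly anaerobic handling and dithionite. Sonication's advantage is established for one enzyme against one cocktail, so with other complexes or cocktails, check before trusting either method.

Split one pellet, sonicate half in the buffer above, and lyse half by the detergent protocol you intend to use, giving both the same gas protection. Compare hydrogen-dependent benzyl viologen reduction per milligram of protein in the cleared extracts, with nitrogen-saturated buffer as the control. Switch to the sonication protocol if the detergent extract is clearly less active, and otherwise keep the detergent protocol and confirm that activity survives the column.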